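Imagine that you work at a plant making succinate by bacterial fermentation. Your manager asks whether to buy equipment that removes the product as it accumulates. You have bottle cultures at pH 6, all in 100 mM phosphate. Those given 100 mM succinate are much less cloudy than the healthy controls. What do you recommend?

Most of us would put that growth loss straight into the cost calculation, but it may depend on the phosphate. A buffer can leave controls healthy and still make a harmless acid look inhibitory. So before spending anything, grow cultures with and without succinate at 0, 10, 50 and 100 mM phosphate, all starting at pH 6. Divide each blanked turbidity by its own buffer's control, and measure final pH, because drift can mislead you too. Evidence for this interaction is limited, so test your strain. If inhibition vanishes in weaker buffer at steady pH, those bottles cannot justify the purchase.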